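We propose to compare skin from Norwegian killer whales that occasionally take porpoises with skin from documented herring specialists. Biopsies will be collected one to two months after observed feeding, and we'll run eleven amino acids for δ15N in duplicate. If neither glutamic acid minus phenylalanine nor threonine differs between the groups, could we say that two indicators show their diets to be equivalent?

Skin's short memory would worry many reviewers, but your timing falls within the recent months it records. My concern is arguing from the silence of markers whose reputations were earned in other material. A marker that barely responds in your tissue gives a null either way, and two such nulls add little.

Glu − Phe doesn't reliably register occasional mammal meals, and threonine, though informative in teeth, can carry no dietary signal in skin. You might dismiss real predation.

Estimate broad trophic position from proline, TP = 1 + (Pro − Phe − 3.1)/4.5, which is plausible for this population's skin. Not every lab's data agree, and species can be misranked, so benchmark it on your documented feeders and keep to one population and tissue. Then look for the porpoise-eaters by clustering untransformed multi-amino-acid profiles with Euclidean distance and complete linkage. Label clusters by known diet, allowing for about one wrong assignment in four.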